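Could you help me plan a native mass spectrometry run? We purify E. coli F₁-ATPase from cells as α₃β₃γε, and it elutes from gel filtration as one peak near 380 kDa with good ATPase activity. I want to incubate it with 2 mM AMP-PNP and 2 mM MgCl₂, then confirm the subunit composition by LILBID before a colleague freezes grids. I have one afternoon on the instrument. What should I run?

Most people would add the analogue and compare the spectrum with that of untreated enzyme, and that is the right plan here.

AMP-PNP can cause trouble when F₁ is being built from separate subunits. The third αβ pair may then fail to join or stay bound, so each nucleotide needs its own assembly test. Your rings were completed inside the cell, so you have no reason to screen assembly nucleotides or change ligand.

1. Calculate the intact mass from your sequences, including tags, as 3M(α) + 3M(β) + M(γ) + M(ε). Mark M/z for charges one to five. Do the same for the complex without ε, which comes off easily.

2. Split the preparation. Give one portion AMP-PNP and MgCl₂ as planned, and keep the other as your reference.

3. Exchange both into ammonium acetate, keeping the analogue and magnesium in the treated portion so that it represents what goes on the grids. Accept the somewhat broader peaks.

4. Record the reference first, lowering the laser energy until the intact complex survives well. Then record the treated portion without changing the settings.

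5. Assign the largest species in each spectrum. A series near 380 kDa that fits your calculation confirms α₃β₃γε. Bound nucleotides add only about half a kilodalton each, so do not expect to count them from broad peaks. Smaller species common to both spectra are not evidence of an effect of the analogue.

6. Run a little treated material over your gel filtration column, and check that it elutes where it did before. Then hand the sample over for freezing.

Reports on analogue effects during assembly vary between laboratories, so check them directly if you ever rebuild this enzyme from its parts. For the present job, the treated and untreated pair is the check you need.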